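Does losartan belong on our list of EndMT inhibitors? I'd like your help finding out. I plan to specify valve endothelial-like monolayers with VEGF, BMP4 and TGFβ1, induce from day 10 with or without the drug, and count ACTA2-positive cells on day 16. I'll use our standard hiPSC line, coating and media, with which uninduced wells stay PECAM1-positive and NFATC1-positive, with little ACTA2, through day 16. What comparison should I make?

Keep your recipe and compare induced wells given losartan with induced wells given vehicle, using your usual uninduced baseline. Trouble arises when three-factor monolayers look endothelial on day 10 but become mesenchymal unprompted by day 16, leaving controls that resemble induced cells. Labs differ in this, so the deciding evidence is their own uninduced wells at the endpoint. Yours retain their markers through that day under the same conditions. Run the experiment as planned, and report the drug-minus-vehicle difference in ACTA2-positive fraction across independent differentiations.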